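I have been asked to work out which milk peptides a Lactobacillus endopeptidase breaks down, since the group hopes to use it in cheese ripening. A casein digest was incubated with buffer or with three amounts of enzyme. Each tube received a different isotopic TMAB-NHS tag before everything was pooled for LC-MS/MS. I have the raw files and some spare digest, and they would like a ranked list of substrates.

My instinct is to rank by lost signal, but labeling can remove signal too. Impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, and each tag, being prepared separately, may do so to a different extent. An untouched casein peptide could therefore look digested.

I will add variable iodination of Tyr and His (+125.897 and +251.793 Da) and cyanylation of Cys (+24.995 Da) to the search. Then I will remove every sequence containing any of those residues from quantification. That includes the unmodified peaks, because those are the ones depleted, and their side products may go undetected.

For the rest, cleavage is 1 − enzyme intensity / control intensity. At the top dose, I will call 60% or more good and 20–60% weak, provided the loss grows with dose. The repeat needs reassigned tags.

The cheese group should hear that these three residues are untested. I would only restore those peptides if identical aliquots of the spare digest, labeled with each tag, gave equal channels and negligible side products.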